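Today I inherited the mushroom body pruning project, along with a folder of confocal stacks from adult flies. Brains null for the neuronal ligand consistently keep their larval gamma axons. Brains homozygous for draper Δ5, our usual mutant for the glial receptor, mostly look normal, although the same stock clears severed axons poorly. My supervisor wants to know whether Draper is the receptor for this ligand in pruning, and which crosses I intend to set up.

The detail that matters is that Δ5 cuts transcription but leaves the coding sequence in place. Any remaining transcript could supply Draper, and a little may be enough for pruning. Poor clearance after injury does not prove the allele null, since that job could need more protein. I therefore cannot yet dismiss Draper or invoke a second receptor.

First, I will map the deletion against the current isoform annotations and locate our antibody's epitope. A C-terminal antibody would miss N-terminal fragments.

Second, I will blot early pupal brains from Δ5 and wild type, adding a confirmed null as soon as I have one. Δ5 appears to retain some Draper, but which forms persist is unsettled, and the null lane will expose cross-reacting bands. Total mRNA cannot answer this question.

Third, and most important, I will obtain a coding null before ordering mutants in any other gene. If I must make it, I will remove the coding region or disrupt an essential exon common to all isoforms. That line needs a blot too, because a frameshift can eliminate the long form while a shorter one increases.

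Fourth, I will raise and dissect wild type, Δ5, the coding null and the ligand null together. I will record both the fraction of mushroom bodies with larval axons and how much persists in each. An independent marker, such as Fas2 staining, will check our GFP scoring, and placing the null over a deficiency will check for background effects.

Finally, I will let that comparison decide. If the two nulls match, the gap needs no redundant receptor. That would support a shared pathway without proving binding or excluding a co-receptor. If the draper null stays milder, I will use it for double mutants. Doubles with Δ5 would be ambiguous, because a partial allele can be enhanced from within its own pathway.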